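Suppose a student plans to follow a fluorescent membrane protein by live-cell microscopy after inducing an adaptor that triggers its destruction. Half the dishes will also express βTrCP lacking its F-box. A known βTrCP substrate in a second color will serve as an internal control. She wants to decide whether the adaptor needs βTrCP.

**1. Most people would first compare decay curves with and without the construct. What if only the control is stabilized?**

βTrCP remains a candidate. The Vpu adaptor can give that pattern for an effect that requires βTrCP. It may or may not be common with other adaptors, so she needs independent evidence.

**2. What should she image next?**

She should image dishes treated with 1 μM MLN4924 for 24 hours and others transfected with 100 ng dominant-negative Cullin1 per 35 mm dish. Both need induced and uninduced cells, vehicle or vector controls, and the known substrate. If both protect only that substrate, SCF ligases become less likely. Rescue by either warrants genetic testing, though it identifies no F-box protein.

**3. What would establish the requirement?**

She should delete both βTrCP paralogs, sequence every allele and replace each separately, since an adaptor can prefer one. A ligase-binding adaptor mutant offers only support, as it can lose other partners too. She should name βTrCP if induced decay largely ceases in the knockout and resumes with add-back.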